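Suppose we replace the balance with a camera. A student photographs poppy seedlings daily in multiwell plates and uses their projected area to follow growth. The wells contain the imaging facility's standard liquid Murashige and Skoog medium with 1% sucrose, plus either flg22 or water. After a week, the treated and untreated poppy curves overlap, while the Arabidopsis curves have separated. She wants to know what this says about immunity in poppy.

Any growth response depends on the medium as well as the plant, however you record it. In poppy, 1% sucrose can conceal the slowdown that flg22 causes. Arabidopsis slows down even with that sugar, so its curves vouch for her peptide and cannot vouch for her medium.

What should she do? She should set up four groups: water and 5 µM flg22, each with and without sucrose. Salt strength and medium replacement must match. After five to seven days, she should also weigh at least eight seedlings per group, to check that area tracks mass. Within each medium, divide mean treated weight by mean mock weight, subtract that from one, and multiply by 100. Expect something like a quarter less weight without sugar. If an independent repeat agrees and the controls are healthy, she should do her imaging sucrose-free.

Perhaps sugar pays the growth cost of defence, but that is untested, and the masking itself rests on limited evidence. Her four groups let her check it directly.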